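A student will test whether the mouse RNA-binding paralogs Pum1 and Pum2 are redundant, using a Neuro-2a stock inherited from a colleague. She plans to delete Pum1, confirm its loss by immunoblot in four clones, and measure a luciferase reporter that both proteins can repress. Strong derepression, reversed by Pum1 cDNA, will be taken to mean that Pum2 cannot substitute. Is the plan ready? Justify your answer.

Model answer. The design treats the unedited relative as present and constant without observing it. Cultured stocks can lack a family member, and deleting one member can alter the abundance of another. In either case, a single edit may deprive cells of more than one product, while clones agree and rescue succeeds.

If Pum2 is absent or depleted here, derepression could be exaggerated, and the student would mistake a shortage of Pum2 for an inability to substitute. Nothing establishes this for Neuro-2a. The suspicion arises because parental HAP1 cells can lack FASTKD2, a member of an unrelated gene family, although results between laboratories are mixed.

The plan therefore needs two additions. Before editing, she should assay both genes in her own stock by RT-PCR and immunoblot, next to cells known to express them. Should Pum2 be missing, she must use a line with both, or supply it to parent and knockout and ask whether the knockout effect shrinks. After editing, she should quantify Pum2 in every clone, allowing for change either way, and verify that Pum1 rescue restores the parental amount.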